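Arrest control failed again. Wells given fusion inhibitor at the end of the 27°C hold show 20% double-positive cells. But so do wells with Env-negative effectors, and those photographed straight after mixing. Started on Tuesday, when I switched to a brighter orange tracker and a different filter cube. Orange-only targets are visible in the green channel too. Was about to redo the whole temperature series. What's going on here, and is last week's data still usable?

This is almost certainly orange tracker bleeding into the green channel, so hold off on repeating the series. Orange-only targets cannot contain green dye, and double positives without Env or straight after mixing don't indicate failed arrest. Last week's data should be usable, provided they predate the switch and their own controls were clean.

One short session should sort it out:

1. Image unlabelled, orange-only and green-only cells through both the old and new cubes at your usual exposures. If the old cube removes the false signal, go back to it. The new one may have a long-pass or wide emission filter, whereas you want a band-pass of roughly 510 to 540 nm.

2. If both cubes show it, titrate the orange tracker to a half, a quarter and a tenth of the current concentration. Use the lowest that segments reliably. Shortening the orange exposure won't help, because the leak occurs during the green exposure.

3. If it persists, return to the old tracker or use a far-red one. Green signal in unlabelled cells would point to additional autofluorescence or too low a threshold.

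4. Reset the green threshold so that under about 1% of orange-only cells score positive, then run time-zero, Env-negative, inhibitor and uninhibited wells. Residual doubles at time zero are probably overlapping cells, so plate more sparsely or require both dyes within one outline.

Data collected since Tuesday may be recoverable if the raw images aren't saturated. Using orange-only cells with the same staining and settings, measure background-subtracted green as a fraction of orange, subtract that contribution from each image, and rescore. Don't simply subtract 20 percentage points, because the error depends on each cell's brightness. Repeat only the runs whose negatives won't come down to baseline.

Your inhibitor wells already match the negatives, which suggests the arrest is working. I'd only revisit the 27°C hold if they sit above the Env-negative wells after correction.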